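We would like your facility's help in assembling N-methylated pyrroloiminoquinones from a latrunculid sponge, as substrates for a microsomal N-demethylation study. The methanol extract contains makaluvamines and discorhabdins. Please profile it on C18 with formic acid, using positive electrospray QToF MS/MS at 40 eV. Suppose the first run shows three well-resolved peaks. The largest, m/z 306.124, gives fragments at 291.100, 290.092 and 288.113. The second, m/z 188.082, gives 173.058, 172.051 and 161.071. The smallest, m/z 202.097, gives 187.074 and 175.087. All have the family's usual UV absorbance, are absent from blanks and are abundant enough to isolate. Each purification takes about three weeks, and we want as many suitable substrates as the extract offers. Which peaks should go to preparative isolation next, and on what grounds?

All three peaks lose about 15.024, which matches a methyl radical, and it is tempting to read that as three N-methyl compounds. The UV spectra and clean blanks support their being sponge pyrroloiminoquinones, but say nothing about methylation, so the carbon counts need to agree.

The 188.082 ion fits C10H10N3O+. The tricyclic core needs all ten carbons, making this most likely the unsubstituted amino compound, makaluvamine I. It has no carbon to spare for a methyl group, yet it still gives 173.058. At 40 eV, collisions can rearrange and break the ring's two-carbon saturated segment as well as remove substituents. Your own run therefore indicates that this core can shed methyl without being N-methylated.

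That undercuts the case for 306.124, which fits C18H16N3O2+. Eighteen carbons are accounted for by the core plus a tyramine-derived unit, as in makaluvamine M or a discorhabdin skeleton. Its methyl and methane losses mirror those of the bare core, and 288.113 is simply water loss. An unusual methylated isomer remains possible, but nothing here favors one, and abundance doesn't justify three weeks.

The 202.097 ion fits C11H12N3O+, exactly one CH2 above the core, as expected for the N-methyl isomers makaluvamine A and C. That extra carbon is the useful evidence, while its methyl and HCN losses mainly show kinship with 188.

Could handling have supplied the carbon? Methanol can form adducts or methoxy substitution products, but those would add oxygen, and this ion still has only one. Formylation by formic acid would add CO. Electrospray can also create smaller ions from larger ones, but those would coelute with their parents, whereas your peaks are well resolved.

I would send only the 202.097 peak to preparative isolation. Before the microsomal work, confirm the attachment by NMR, looking for a three-proton singlet with HMBC correlations to the carbons beside a nitrogen, which will also identify the isomer. I am fairly confident that it is N-methylated, very confident that 188 is not, and reasonably confident that 306 is not. On this profile, I expect the extract to offer you one suitable substrate.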